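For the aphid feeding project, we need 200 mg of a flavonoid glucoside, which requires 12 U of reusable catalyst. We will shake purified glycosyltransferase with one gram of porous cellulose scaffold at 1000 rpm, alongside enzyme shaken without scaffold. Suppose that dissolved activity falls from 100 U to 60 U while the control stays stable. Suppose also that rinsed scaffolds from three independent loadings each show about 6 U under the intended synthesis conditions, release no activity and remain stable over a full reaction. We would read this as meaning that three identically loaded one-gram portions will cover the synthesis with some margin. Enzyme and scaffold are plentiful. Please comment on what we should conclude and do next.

The figure I am relying on is 6 U per gram. To produce it, enzyme has to bind, survive shaking, stay through rinsing and meet substrate inside the pores. The solution lost 40 U, so only about 15 percent of what disappeared shows up as working catalyst. Does that gap threaten the synthesis?

Perhaps shaking at 1000 rpm destroys the enzyme. The stable control rules out shaking alone, though not damage from collisions with the scaffold. Alternatively, the enzyme may bind in a poor orientation, or substrate may diffuse slowly into the pores. I cannot tell these apart, but all of them are already counted in the 6 U. They would mislead me if I budgeted from the 40 U, and with plentiful materials the inefficiency costs little.

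Could the 6 U really be free enzyme carried over in the pores? Then I would get product without having a reusable catalyst. But the scaffolds were rinsed and release no activity, so that explanation fails. Could the assay flatter the catalyst through friendlier conditions, or catch a brief initial burst? It was run under the intended synthesis conditions, and activity holds over a full reaction. A lucky preparation is also unlikely when three independent loadings agree.

That leaves scaling. Loading a bigger batch could change mixing and binding, but the proposal simply repeats the tested one-gram loading. Under the same reaction conditions, the activities should add to about 18 U against a requirement of 12 U. I could lose a third of that and still have enough. One stable reaction does not tell me how many cycles the catalyst will last, but this batch does not depend on that answer.

I am confident the reading is sound, and explaining the missing activity would not change my decision. I will use three identically loaded one-gram portions and run the synthesis for the 200 mg.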